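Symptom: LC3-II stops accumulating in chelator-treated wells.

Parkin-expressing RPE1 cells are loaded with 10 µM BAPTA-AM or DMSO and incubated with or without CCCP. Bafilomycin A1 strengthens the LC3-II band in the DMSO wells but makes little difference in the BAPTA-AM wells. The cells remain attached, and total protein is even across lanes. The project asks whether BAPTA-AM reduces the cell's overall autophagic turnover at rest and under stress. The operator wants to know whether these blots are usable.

Likely cause: The compound is reducing autophagic flux, and the straightforward reading of the blot is appropriate.

Assessment: This pattern would disqualify a dose if the aim were to show that mitochondrial clearance has a special need for Ca²⁺. A general stall would preserve mitochondria and imitate a selective effect. Here, overall turnover is the subject of the project, so its suppression is the effect being measured. Lowering the dose until flux matched vehicle would remove that effect.

Action: Keep the 10 µM condition and complete the standard analysis.

1. Verify that all wells had the same solvent concentration and loading time, and that bafilomycin exposure was uniform. A suitable exposure is 200 nM for about 2 h.
2. Quantify LC3-II from an unsaturated image, because saturated bands can hide an increase.
3. Divide each band by the total protein signal for its lane.
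4. For each treatment, subtract normalized LC3-II without bafilomycin from normalized LC3-II with it. This difference estimates flux, which a single band cannot do.
5. Compare BAPTA-AM with DMSO separately for resting and CCCP-treated cells. The increase in the DMSO wells confirms that the bafilomycin worked.
6. Repeat on independent days, checking viability each time, and report the differences in flux with confidence intervals. Show the underlying band values as well.

Reporting: If the pattern repeats, state that 10 µM BAPTA-AM reduces autophagic flux under these conditions. That wording answers the project's question. Attributing the reduction to Ca²⁺ itself would be a further claim, since chelators can have off-target effects. It would need independent support, such as silencing all three IP3 receptors together. No change of dose is needed for the present conclusion.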